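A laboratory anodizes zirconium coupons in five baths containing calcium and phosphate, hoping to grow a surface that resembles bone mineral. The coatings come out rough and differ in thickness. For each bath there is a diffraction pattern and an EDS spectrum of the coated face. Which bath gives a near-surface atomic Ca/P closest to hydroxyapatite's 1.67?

X-rays emerge from about a micrometer down, so thin layers blend, and roughness may absorb phosphorus emission preferentially. Face-on ratios can exceed sectioned ones by up to roughly 0.5, unevenly enough to reorder the baths.

We therefore need flat geometry and a chosen depth, which a polished cross-section supplies. Run at least three line scans from metal to surface. Over each scan's outermost 2 µm, excluding resin, voids and inner oxide, calculate:

Ca/P = mean Ca atomic percent / mean P atomic percent.

Average the scans and rank by distance from 1.67. Validation is limited, so confirm against diffraction.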